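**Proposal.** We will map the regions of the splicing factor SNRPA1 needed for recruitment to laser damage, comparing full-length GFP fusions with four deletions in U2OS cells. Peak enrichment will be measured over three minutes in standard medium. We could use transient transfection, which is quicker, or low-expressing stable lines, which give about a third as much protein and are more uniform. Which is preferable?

**Review.** The readout requires a molecule to be available for one task while another has a claim on it. Under such competition, a weak signal need not mean a poor fit. In peptide database searches, a correct sequence can go unidentified simply because a wrong one wins its spectrum, and removing the rival before searching restores it.

Here the damage track probably loses SNRPA1 to spliceosomes. The full-length stable line will give little or no stripe, leaving no response for a deletion to abolish. I also suspect that a deletion unable to join spliceosomes could recruit better merely by being free, and be misread as lacking an inhibitory region.

I recommend transient transfection. Visible recruitment appears to be limited by the unengaged pool, and two to four times the stable level gives a rapid, short-lived stripe. Record each nucleus's brightness before damage, compare constructs at matched brightness, and image at once, with GFP alone as a control. Photobleach undamaged nuclei to see whether the deletions alter mobility. Describe the resulting map as applying to surplus protein, since it won't establish that endogenous SNRPA1 normally accumulates.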